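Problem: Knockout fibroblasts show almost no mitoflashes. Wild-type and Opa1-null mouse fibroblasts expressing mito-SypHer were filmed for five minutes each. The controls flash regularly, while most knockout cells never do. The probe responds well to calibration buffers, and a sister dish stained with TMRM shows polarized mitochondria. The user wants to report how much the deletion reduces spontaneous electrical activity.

Potential was never followed in the cells being scored. A flash is the pH response to a brief depolarization, and a knockout can lose that response while depolarizing normally.

Image TMRM and SypHer together, at least once per second. Find abrupt, reversible drops using TMRM alone, then check each for a SypHer rise starting within one frame. Report depolarizations per minute and the fraction with a flash for each cell. Only the first measures electrical activity. Results differ between laboratories, so verify that about 90% or more of your untreated wild-type drops produce flashes.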